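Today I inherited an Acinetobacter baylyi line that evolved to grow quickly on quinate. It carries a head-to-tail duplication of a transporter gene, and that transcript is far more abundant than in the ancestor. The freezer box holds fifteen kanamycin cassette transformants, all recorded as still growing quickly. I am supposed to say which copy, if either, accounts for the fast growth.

Before I trust those growth records, I need to know which copy each clone lost. Matching sequences do not guarantee an even split, and the whole box could have spared the copy that matters.

I will pair a cassette primer with a primer upstream of the duplication to detect first-copy insertions, and with one spanning the junction to detect second-copy insertions. I will also confirm that the duplication survives and check which clones came from separate transformations, since siblings count only once. If both mutants are present, I can simply compare them.

The abundant transcript makes me wary, because an extra copy explains only a doubling. I will look for an active gene reading across the junction into copy two with no terminator between them.

If that copy is missing from the box, I will compare reporters with no promoter, the native promoter, and the junction plus that promoter, checking that they grow alike. A stronger junction signal would implicate copy two, but I cannot call it necessary until I disrupt it. Meanwhile, fast growth shows only that the copy actually hit is dispensable in this assay.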